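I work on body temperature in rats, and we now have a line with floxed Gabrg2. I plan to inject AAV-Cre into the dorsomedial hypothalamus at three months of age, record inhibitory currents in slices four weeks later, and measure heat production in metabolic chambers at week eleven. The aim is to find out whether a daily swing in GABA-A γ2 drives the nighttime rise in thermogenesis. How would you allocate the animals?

Put a substantial share into histology. In the mouse paraventricular nucleus, removing γ2 from adults can yield healthy-looking disinhibition at four weeks, followed by neuronal death at eight to twelve. That evidence is mainly qualitative and may not transfer to your rats, but your chamber session falls inside the window. A missing nighttime rise could simply mean missing neurons.

Assign groups to weeks four and eight and to your endpoint, each with AAV-Cre-injected wild types. Assess cleaved caspase-3 and total neuron number using a stain unrelated to the vector. Good slice recordings cannot substitute, because dead cells never get patched. Add chamber sessions during the first month to see whether thermogenesis changes before any damage appears.

Devote the other main group to gene replacement. You will need rats carrying both the floxed allele and a Cre-activated, constantly expressed γ2 copy. Inject them as adults, since an early swap may be compensated. Check that protein is flat and close to normal at six-hour intervals, that currents remain but no longer differ between day and night, and that cells last through week eleven. Only then can a lost rise be linked to the γ2 swing.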